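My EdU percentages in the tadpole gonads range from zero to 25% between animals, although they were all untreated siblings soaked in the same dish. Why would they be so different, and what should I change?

My best bet is that the animals really differ in development, with uneven uptake explaining some of the zeros. Siblings drift apart in stage, and germ cells divide in bursts, often as synchronized cysts. Check the gut in your existing samples first, since it should label in any growing tadpole.

- If the gut is bright in every animal, suspect biology or sampling. Match animals by stage and body length, and record sex where possible. Count Vasa-positive cells separately from somatic cells, aiming for at least 100 across both gonads, or all of them in young animals. With only 20 cells, one cyst can take you from zero to 25%.
- If gut and gonad are both weak, suspect uptake or poor growth. Lower the stocking density, feed consistently, and soak in a generous volume at a fixed temperature and time of day.
- If the blanks follow slides or staining batches, repeat the click reaction with fresh buffer additive, staining high and low animals together.

Next time, I'd compare your usual soak with an overnight one, using six to eight stage-matched tadpoles each. A longer exposure smooths out the bursts, although it measures cumulative labeling. If the gut stays patchy, inject intraperitoneally at about 50 µg per gram and fix four hours later. Any remaining spread will tell you how many animals you need per group.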